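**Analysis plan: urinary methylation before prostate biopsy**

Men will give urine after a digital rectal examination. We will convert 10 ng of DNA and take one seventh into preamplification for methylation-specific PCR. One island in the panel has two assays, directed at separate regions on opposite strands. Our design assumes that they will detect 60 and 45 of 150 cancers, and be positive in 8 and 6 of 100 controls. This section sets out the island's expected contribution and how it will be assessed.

Each result arises from a small draw of molecules. Preamplification receives about 430 copies of each target before losses, and few come from tumor, even after the examination. Breakage separates the regions, their recovery may differ, and converted strands amplify separately. The assays should therefore often detect different men, and treating them as duplicates would understate their joint yield.

1. **The baseline will be independence.** For counts a and b among N cases, U = a + b − ab/N. Our assumptions give 60 + 45 − 18 = 87.

2. **The reduction for shared shedding will be modest.** We will use M + k(U − M), with M the larger count and k = 0.7. This predicts about 79 cancers, raising sensitivity from 40% to roughly 53%.

3. **Controls will be treated identically.** Their U is 13.5 and their forecast about 12, so specificity is expected to fall from 92% to 88%.

4. **Every specimen will receive both assays.** Amplicons will be short, and amplification of either will define a positive island. The island will contribute once to the panel, through its higher methylation value.

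5. **A pilot will test the forecast.** It will use patient urine, whose fragmentation cell line DNA does not reproduce. We will recalculate M and U, count the men positive by either assay as C, and estimate k = (C − M)/(U − M). Resampling patients will provide an interval.

6. **Retention will depend on the tradeoff.** The second assay will remain if its additional cancers justify its additional positive controls. The panel threshold will then be reassessed against the target specificity.

The initial k has a narrow evidence base, and individual pairs range from mostly redundant to effectively independent. Overlap will be greater if one assay already finds nearly all methylated tumors. Patchy methylation, strand effects and assay error could also cause disagreement, so we will rerun one assay on a fresh aliquot. A similar gain from that repeat would point to sampling.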